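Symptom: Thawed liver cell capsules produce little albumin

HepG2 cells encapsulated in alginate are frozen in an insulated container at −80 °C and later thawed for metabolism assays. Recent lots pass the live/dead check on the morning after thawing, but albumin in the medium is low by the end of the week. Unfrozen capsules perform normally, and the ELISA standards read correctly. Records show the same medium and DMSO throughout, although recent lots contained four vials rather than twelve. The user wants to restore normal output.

Likely cause: A partly empty container has less thermal mass and may cool too fast. The advertised rate cannot exclude this, as even nominally equivalent containers can differ roughly threefold in cooling time. Neither can the morning stain, because damaged cells may keep intact membranes for days.

Remedy: Begin with the temperature record, on which the remaining decisions depend.

1. Fit a dummy vial with a logging probe rated for −80 °C and add the normal volume of freezing medium. Recreate the four-vial load and seal the lid around the lead.
2. Run the full protocol, including any prechilling. Take readings every one to five minutes until they level off, and collect about four runs.
3. Graph each run. The rate in °C/min is 30 divided by the minutes spent between −10 and −40 °C, and it should be near 1. Arrival at −80 °C inside an hour is a warning sign.
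4. If the descent is too steep, fill empty slots with vials of medium, add insulation or replace the container. Repeat the logging until the curves are gradual and agree.
5. Write the load, starting temperature and freezer location into the protocol. Base the minimum hold before nitrogen storage on the slowest curve.
6. Freeze a small test lot. Give thawed capsules 24 hours to recover, and compare them with unfrozen capsules of the same batch at 24 and 96 hours. Score dead fraction, cell number, albumin and morphology. Little spreading is expected in unmodified alginate.
7. Measure capsule diameters and calculate total cells as density times capsule volume, so that shrinkage is not mistaken for division.

Resume banking when viability stays steady, growth restarts and albumin builds up, although output may remain below that of unfrozen capsules. Evidence for this cause comes from few containers and materials. If recovery stays poor despite a good curve, investigate the cell batch and storage temperature.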